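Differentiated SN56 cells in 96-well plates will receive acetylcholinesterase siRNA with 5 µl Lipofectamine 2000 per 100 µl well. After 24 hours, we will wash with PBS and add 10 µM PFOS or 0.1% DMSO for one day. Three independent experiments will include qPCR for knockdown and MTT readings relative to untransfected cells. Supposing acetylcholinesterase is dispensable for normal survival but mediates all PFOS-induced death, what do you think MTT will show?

I'm picturing a differentiated SN56 cell as the transfection mixture arrives. A 96-well transfection normally uses roughly 0.2–0.5 µl of Lipofectamine 2000, so 5 µl is about ten to twenty-five times the usual dose. Within minutes to hours, cationic lipid coats the cell body and its thin neurites, enters endosomes and destabilises membranes. The cell is likely to leak, lose mitochondrial function, retract its processes and round up. This continues for 24 hours, and a differentiated culture has little capacity to replace its losses.

Then comes the PBS wash, which carries away loosely attached cells. By the time PFOS arrives, I expect a sparse, injured population. Could this be just the modest background toxicity of any transfection? A loss of 10–20% would leave a rescue interpretable, but at this dose I expect a loss comparable to or much larger than the PFOS effect. The untransfected reference experiences none of it, so all that damage appears in the ratio. qPCR could still show good knockdown in the survivors.

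A smaller concern is that existing acetylcholinesterase protein may outlast its message, leaving cells susceptible when PFOS arrives at 24 hours. That could make protection incomplete, but it is secondary to the lipid injury.

I therefore expect MTT to be far below untransfected vehicle in both siRNA groups, possibly near background, with little difference between PFOS and DMSO. It would look as though acetylcholinesterase were needed for survival, or knockdown failed to protect, even though your premise is true. I would check whether 5 µl is a transcription error, titrate around 0.1–0.5 µl, and include lipid-only and non-targeting siRNA controls, each with and without PFOS. Once the dose is tolerated and enzyme activity is confirmed low, knockdown cells given PFOS should read close to their own vehicle control, while non-targeting cells should decline.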